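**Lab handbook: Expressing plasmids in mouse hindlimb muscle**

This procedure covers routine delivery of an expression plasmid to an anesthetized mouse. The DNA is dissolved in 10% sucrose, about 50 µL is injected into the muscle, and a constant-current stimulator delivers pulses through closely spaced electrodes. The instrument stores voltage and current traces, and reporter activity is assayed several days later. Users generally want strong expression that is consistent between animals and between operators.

Pulse as soon as the injection ends. Sucrose lowers the local conductance G, and because V = I/G, the same current I then produces a stronger field. Letting the DNA soak in seems helpful, but even a large bolus loses nearly half of its conductance drop within a minute and all of it by about five.

1. **Measure uninjected muscle.** Use the working electrodes and pulse settings to obtain G_baseline = I/V. You need this reference to recognize any gain.
2. **Arm the stimulator first.** Allow about twice the baseline voltage, or the instrument may fail to deliver the set current. For example, 50 mA through 0.55 mS takes about 90 V.
3. **Have the electrodes ready in position.** Mount them on the injection needle if possible, because repositioning uses up the most valuable seconds.
4. **Inject, center the electrodes in the bolus and fire.** This step matters most. Expect a minute of hesitation to cost about half the expression, although late pulses remain far better than none.
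5. **Write down the delay and hold it constant.** Otherwise, differences in handling speed will look like biological variation.
6. **Check each trace.** Calculate G_pulse from the delivered current and voltage. With fixed geometry, the relative field is approximately G_baseline/G_pulse. If conductance is not below baseline, assume no gain and examine timing, placement and leakage.
7. **Validate any new setup.** Pulse separate muscles after zero, one and five minutes, and measure both conductance and expression. The timings above rest on limited evidence and may shift with tissue, perfusion, volume and geometry. If a pause is unavoidable, choose the current from the conductance measured after that pause.

Do not use saline-injected muscle as the baseline, because saline raises conductance and would exaggerate the apparent gain. Treat every field estimate as approximate, since the electrode interface contributes to the reading.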